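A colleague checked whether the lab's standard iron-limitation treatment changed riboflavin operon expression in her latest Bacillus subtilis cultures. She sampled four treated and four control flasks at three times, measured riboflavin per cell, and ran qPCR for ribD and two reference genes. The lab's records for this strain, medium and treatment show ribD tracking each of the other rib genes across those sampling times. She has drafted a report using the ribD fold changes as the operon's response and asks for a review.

Her approach is sound. A lone marker becomes a problem when it is assumed to represent its neighbors simply because they are transcribed together. Under stress, genes in one operon can move in different directions, so an untested marker supports a statement about itself only. Here, however, ribD is already known to follow the other genes in the same strain, under the same treatment and over the same period. That is the condition under which one marker is enough.

She can complete the ordinary analysis as follows.

1. Confirm that the no-template and no-reverse-transcriptase controls are clean, that amplification efficiencies are close to 100%, and that both references are stable under iron limitation.

2. Average the technical replicates, so that each flask contributes one Cq per assay at each time.

3. Calculate ΔCq by subtracting the mean of the two reference Cq values from the ribD Cq.

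4. At each time, subtract the mean treated ΔCq from the mean control ΔCq. This is the log2 fold change, and raising 2 to that power gives the expression ratio.

5. Calculate confidence intervals from the variation among flasks. For an overall test, fit ΔCq against treatment, time and their interaction, with flask as a random effect because each was sampled repeatedly.

6. Plot the estimates beside riboflavin per cell and the growth readings, remembering that product can trail RNA.

7. Report the direction and size of the operon's response, naming ribD as the marker and pointing to the records that support it. A claim of no effect needs intervals narrow enough to exclude a meaningful change.

No additional rib assays are needed for this report. Once the routine checks pass, it can go forward with the interpretation she drafted.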